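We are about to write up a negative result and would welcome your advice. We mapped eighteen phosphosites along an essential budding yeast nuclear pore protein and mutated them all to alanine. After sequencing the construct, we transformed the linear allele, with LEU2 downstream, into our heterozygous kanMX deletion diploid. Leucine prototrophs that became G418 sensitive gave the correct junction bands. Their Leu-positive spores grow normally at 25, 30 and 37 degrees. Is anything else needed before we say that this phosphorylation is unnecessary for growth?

Sequence the entire gene from the haploids you spotted, covering several independent transformants. The diploid's wild-type chromosome can remove substitutions during integration, and your checks establish only the input sequence and the marker's position. Nobody can give you a dependable loss rate, so inspect all eighteen sites, particularly the 5′ ones farthest from LEU2. Mixed peaks suggest a surviving wild-type copy.

Confirm that tetrads give four colonies with LEU2 segregating 2:2. If Leu-positive spores die in some isolates, sequence those parents' integrated alleles, which may be the complete ones. Report only confirmed substitutions, and count reverted sites as untested.

If reversion persists, supply the complete allele from its native promoter on a centromeric plasmid. Sporulate the transformed deletion diploid, select spores with deletion and plasmid, reverify the allele, and compare against wild type on that vector.

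With verified strains, estimate remaining phosphorylation as shifted over total immunoblot signal, normalized to same-gel wild type, in at least three independent samples. Check localization, import kinetics and sensitized backgrounds too. Your conclusion will then cover those sites and conditions, although unmapped sites may matter.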